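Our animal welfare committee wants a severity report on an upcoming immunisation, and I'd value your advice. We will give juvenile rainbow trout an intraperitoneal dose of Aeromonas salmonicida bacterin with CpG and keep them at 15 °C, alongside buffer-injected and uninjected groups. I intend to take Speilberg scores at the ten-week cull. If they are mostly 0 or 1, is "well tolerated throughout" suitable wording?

A low Speilberg score establishes only that adhesions were slight or absent. With your formulation, expect most trout to have fluid-distended abdomens around week three while scoring low. Even plain bacterin commonly causes pigment spots that go uncounted then. Your cull falls after the distension disappears, so examine fish from all groups at three weeks too. Each time, document swelling and fluid, and supplement the score with one 0–3 grade for pigment and another for adhesions. Base your severity report on both examinations, and tell the committee about any temporary swelling.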